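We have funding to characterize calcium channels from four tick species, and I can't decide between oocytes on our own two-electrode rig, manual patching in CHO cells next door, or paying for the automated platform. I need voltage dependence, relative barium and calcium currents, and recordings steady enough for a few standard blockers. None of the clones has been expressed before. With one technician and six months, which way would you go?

I'd use oocytes on your own rig. Your biggest risk is getting the clones to express at all, and arthropod channels often do better in oocytes than in mammalian cells. The recordings also usually last long enough for cumulative blocker additions.

Subclone into a vector with Xenopus globin UTRs and inject about 25 ng of capped RNA. For CaV1 or CaV2 types, add beta and alpha2delta at roughly equimolar ratios, ideally from ticks. Keep the oocytes at 18 degrees and test on days two to seven, alongside uninjected controls and a known mammalian channel.

Record in 10 mM barium or calcium with methanesulfonate replacing chloride, going to 40 mM for small currents. Inject about 50 nl of 50 mM BAPTA beforehand, or calcium-activated chloride currents will distort your comparison. Include oocytes given only the auxiliary subunits, since beta boosts an endogenous calcium current that can pass for success.

Allow two months for expression, three for measurements and one for repeats. If a clone is still silent at eight weeks, recheck its sequence and try a codon-optimized version in CHO cells next door. Manual patching is also better for fast kinetics or accurate potencies, as lipophilic blockers often look weaker in oocytes. Automation only pays once you have robust expression and many compounds to screen.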